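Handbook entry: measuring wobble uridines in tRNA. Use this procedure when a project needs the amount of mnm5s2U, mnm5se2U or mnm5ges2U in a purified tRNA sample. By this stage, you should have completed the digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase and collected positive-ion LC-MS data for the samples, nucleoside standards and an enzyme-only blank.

1. Search all retention times at m/z 458.1, 506.0 and 594.2 (±0.2), respectively, because digestion can yield unidentified products 154 Da heavier.
2. Do this even with good spike recovery and scant dinucleotide, since neither excludes them.
3. Check isotopes, base fragments and the blank, because supporting evidence is thin.
4. Add the free, +154 and dinucleotide (+306.025) amounts, each calculated as area over its own response factor, since responses may differ.
5. When sizable extra forms lack calibration, report free nucleoside as a minimum, because no fixed correction is justified.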